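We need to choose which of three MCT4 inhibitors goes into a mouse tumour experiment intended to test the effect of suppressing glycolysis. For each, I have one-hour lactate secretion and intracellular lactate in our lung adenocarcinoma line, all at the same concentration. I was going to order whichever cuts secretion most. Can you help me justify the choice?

Postpone ordering until you have compared 16-hour output, permeability and intracellular pH for each compound. Retained lactate may erase an early effect, while slight acidification can make a weak blocker look best.

With compound present, rapidly rinse lactate-loaded cells. Their initial alkalinisation rate, multiplied by intrinsic buffering capacity and divided by [H⁺]in[lactate]in, gives permeability. Favour a candidate that lowers this and sustained output proportionally without acidifying cells.

None may qualify, and mixed evidence makes checking your line essential. Pancreatic lines can rebound, breast and osteosarcoma lines sometimes don't, and lactate itself curbs glycolysis in mouse T cells.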